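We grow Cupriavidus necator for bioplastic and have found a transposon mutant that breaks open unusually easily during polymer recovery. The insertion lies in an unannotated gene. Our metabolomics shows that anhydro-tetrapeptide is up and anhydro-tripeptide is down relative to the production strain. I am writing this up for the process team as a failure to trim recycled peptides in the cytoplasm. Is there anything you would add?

I would add three comparisons between your strains, because those metabolites are wall debris. A wall deprived of periplasmic L,D-transpeptidase activity can shed tetrapeptide-rich fragments even when cytoplasmic trimming works.

Start with UDP-MurNAc-tetrapeptide, which your metabolomics may already cover. A large increase supports your explanation. Analyze purified walls too, where loss of 3-3 bridges and tripeptide stems would implicate a transpeptidase. Last, knock out ampG in each strain to stop import. Your explanation predicts that their anhydro-tetrapeptide levels will converge. These signatures may vary between species, so check all three.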